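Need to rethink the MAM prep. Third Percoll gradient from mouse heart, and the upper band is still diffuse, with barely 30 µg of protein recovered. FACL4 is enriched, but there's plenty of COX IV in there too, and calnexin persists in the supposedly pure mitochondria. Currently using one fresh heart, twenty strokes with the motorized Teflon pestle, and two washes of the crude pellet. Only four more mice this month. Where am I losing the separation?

Most likely at homogenization, before the gradient. Twenty motorized strokes can break mitochondria, and the fragments float with the MAM, giving a diffuse band rich in COX IV. Mince finely, then try six to eight strokes at about 500 rpm on ice. Spin at 750 g, gently rehomogenize only the pellet, and pool the supernatants. Avoid proteases, which can digest the tethers.

Next is carryover. Repeat the slow spin until no pellet forms, and wash the crude mitochondria three times at 9,000 to 10,000 g, resuspending with a cut tip. Run fresh 30% Percoll at 95,000 g for 30 minutes with the brake off, and collect narrowly. Dilute the MAM band tenfold and clear it twice at 6,300 g before pelleting at 100,000 g for an hour.

Your expectations may also be a little high. Thirty micrograms from one heart isn't unreasonable, and some calnexin usually stays with cardiac mitochondria because the SR is tightly attached.

I'd split the next heart between gentle and current homogenization, and blot equal protein from every step. Less cytochrome c in the cytosol and less COX IV in the gentle MAM would confirm breakage. If they look alike, concentrate on band collection and clearing spins. That leaves three hearts as replicates, or to pool if your assay needs more material.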